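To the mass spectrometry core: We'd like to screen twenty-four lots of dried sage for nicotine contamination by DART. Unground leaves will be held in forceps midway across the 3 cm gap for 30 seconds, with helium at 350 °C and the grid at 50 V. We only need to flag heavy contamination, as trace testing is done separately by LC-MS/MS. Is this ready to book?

Reply: Detection limits would normally be our first question, but your separate trace testing answers it.

We would change one thing, which is that nothing stands between a friable sample and our inlet. Heat weakens such material, and the flow delivers the pieces to surfaces that every later sample's vapour must pass. Fragments of one contaminated sage leaf could keep giving off nicotine and get the following lots wrongly rejected.

Leaving the leaves unground doesn't prevent this, since bare dried leaves can scorch and shed particles too. Please use the paper cones that we recommend for powders, which trap solids and let desorbed compounds out. With gloves on, fold a 7 cm qualitative filter disc (80 g/m²) in half twice and load 10 mg into the point. Close it by clamp pressure alone and centre the point in the gas stream. Start with your present settings, and stay within 400 °C and one minute. Add an empty cone at the outset and after any strong hit, and we can book you in.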